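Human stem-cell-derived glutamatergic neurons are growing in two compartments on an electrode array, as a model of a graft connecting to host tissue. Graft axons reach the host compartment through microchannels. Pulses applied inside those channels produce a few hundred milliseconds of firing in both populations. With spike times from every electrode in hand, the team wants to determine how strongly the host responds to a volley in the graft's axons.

The usual move is to silence the graft with TTX, but that can also disable the axons being tested. A better choice follows from how the response is generated.

A pulse sends spikes forward to the host and backward to the graft, where synapses amplify them into a burst that travels forward in turn. Schematically,

host input = C × (D + S × E),

where C is axonal conduction, D is the direct volley, S is synaptic transmission within the graft, and E is the echo from its burst.

Isolating D requires S = 0 with C unchanged. TTX lowers C wherever it reaches, and calculated counterflow may not exclude it from axon-filled channels. Most evoked responses can disappear. The host generates its own spontaneous firing, so that gives no warning. Glutamate antagonists remove S and spare C even if they enter the channels. The procedure follows from this.

1. Establish a reference by recording spontaneous activity and responses to 200 biphasic pulses (±800 mV, 260 µs per phase, 3 seconds apart).
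2. Remove S by giving the graft CPP and CNQX, initially 50 µM each.
3. Protect host synapses with a fluid surface about 2 mm higher. Since ΔP = ρgΔh, or roughly 10 Pa per millimeter, height is the quantity to compare.
4. Account for handling by omitting 20 minutes and including a sham medium exchange.
5. Restimulate and tally spikes per electrode at 10–300 ms. Graft responses should vanish and host responses persist. If the latter decline, investigate antagonist leakage.
6. Examine the graft for intrinsic and antidromic spikes, which do not depend on S.

Losing graft input may advance the response peak and alter spontaneous bursts, so analyze large and small bursts separately. The host also amplifies D recurrently, so monosynaptic claims need early, time-locked spikes that host receptor blockade removes.

Experimental support is narrow and comes from mouse cultures. Step 5 tests whether it carries over, particularly if other transmitters help drive the graft.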